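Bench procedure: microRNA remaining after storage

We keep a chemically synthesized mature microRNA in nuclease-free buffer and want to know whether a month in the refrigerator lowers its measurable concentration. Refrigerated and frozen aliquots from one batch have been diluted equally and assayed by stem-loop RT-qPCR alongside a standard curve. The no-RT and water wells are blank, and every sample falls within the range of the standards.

These Ct values arise when a stem-loop primer is extended along the microRNA and the resulting cDNA is amplified. In cell extracts, especially after plasmid transfection, precursor-encoding DNA can add signal that no-RT wells miss. Chemically synthesized RNA in buffer contains no such DNA, so DNase treatment is unnecessary.

1. Check that replicates agree, because pipetting scatter can resemble a small loss.
2. Read concentrations from the standard curve, which accounts for amplification efficiency.
3. Divide the refrigerated concentration by the frozen one to obtain the fraction remaining, since both began equal.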